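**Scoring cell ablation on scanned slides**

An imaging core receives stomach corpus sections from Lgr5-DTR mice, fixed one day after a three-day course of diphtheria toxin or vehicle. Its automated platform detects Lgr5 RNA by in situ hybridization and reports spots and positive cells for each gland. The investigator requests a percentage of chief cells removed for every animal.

A cell can be counted by its marker only while that marker remains tied to its identity. Lgr5 is also a Wnt target. After chief cell ablation, its transcripts appear in the residual gland and isthmus, probably driven by increased stromal R-spondin 3. The scanner therefore scores survivors as positive. Extracting RNA offers no remedy, since total Lgr5 may be undiminished even when chief cells have virtually disappeared.

The platform should instead score immunofluorescence for gastric intrinsic factor (GIF). Select full-length vertical glands from equivalent corpus regions and count their GIF+ cells. Use a GSII costain to classify double-positive cells separately, as they may be transitional or regenerating. For each animal, apply this formula:

Percent depletion = 100 × [1 − (GIF+ cells per gland ÷ vehicle mean)]

Successful ablation leaves almost no basal GIF+ cells, while controls retain theirs. Histology should confirm their absence, and neighboring cells should show increased Ki67.

The supporting evidence is sparse and inconsistent across laboratories. Each facility should compare Lgr5 and GIF on adjacent sections over time before relying on transcript scores.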